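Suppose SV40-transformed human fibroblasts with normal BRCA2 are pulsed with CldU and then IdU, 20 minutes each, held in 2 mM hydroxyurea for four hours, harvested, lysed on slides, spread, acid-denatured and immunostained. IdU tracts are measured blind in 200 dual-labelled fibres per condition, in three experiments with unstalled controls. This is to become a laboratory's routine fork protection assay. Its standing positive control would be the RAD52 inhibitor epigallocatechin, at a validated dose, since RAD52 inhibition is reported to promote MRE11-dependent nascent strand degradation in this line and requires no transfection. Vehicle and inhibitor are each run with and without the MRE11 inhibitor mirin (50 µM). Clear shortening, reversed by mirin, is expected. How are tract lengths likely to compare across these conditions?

The sampling is reasonable for detecting substantial degradation. Blind scoring limits selection bias, dual labelling identifies forks that were already running, and unstalled controls provide a baseline length. A validated dose also makes failure to inhibit RAD52 a minor concern.

The less secure step is from nascent strand degradation to visibly shorter fibres. At roughly 1 to 1.5 kb per minute, a 20-minute pulse labels 20 to 30 kb, or about 8 to 12 µm of spread DNA. Given the broad scatter of tract lengths, clear shortening requires the loss of several kilobases from a large share of forks. If RAD52 inhibition causes that much resection, the expected pattern should appear.

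However, MRE11-dependent degradation can be real without meeting that requirement. Removing a few hundred nucleotides from a reversed fork could give a strong signal in an assay for exposed nascent single-stranded DNA while barely altering tract length. Even longer resection can be hidden if it affects only one nascent strand, because sister duplexes generally lie together in spreads and acid denaturation lets the surviving strand stain along its full length. The stated rationale does not establish either the extent of the loss or that both strands are removed.

The cells give a further reason to expect limited loss. RAD52 inhibition may make more forks available to MRE11, but normal BRCA2 should still load and stabilise RAD51, restraining the extensive resection that this assay detects best. Mirin cannot reveal a rescue where there is no measurable shortening, and any lengthening it also produces with vehicle would not be specific to RAD52 inhibition.

The likeliest result is therefore broadly overlapping IdU lengths across vehicle and epigallocatechin, with or without mirin, close to or slightly below unstalled values. A modest mirin-sensitive shift is possible, but a standing control must work reliably enough that its failure signals a faulty assay.

I would not adopt epigallocatechin in that role on this basis. The laboratory should establish the assay using confirmed BRCA2 depletion, with and without mirin, as its positive control.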